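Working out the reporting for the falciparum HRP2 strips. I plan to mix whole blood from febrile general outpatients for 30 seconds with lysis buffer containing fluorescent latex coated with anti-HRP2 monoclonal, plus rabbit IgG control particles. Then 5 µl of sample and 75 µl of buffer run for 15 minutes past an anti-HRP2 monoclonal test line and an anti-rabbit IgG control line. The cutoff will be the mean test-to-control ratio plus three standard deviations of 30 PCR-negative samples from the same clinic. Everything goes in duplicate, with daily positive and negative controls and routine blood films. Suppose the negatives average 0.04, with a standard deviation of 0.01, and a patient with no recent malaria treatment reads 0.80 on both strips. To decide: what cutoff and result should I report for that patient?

The cutoff is 0.04 + (3 × 0.01) = 0.07. The patient's 0.80 is about 11 times that, so the uncertainty from using only 30 negatives cannot affect the call. Matching duplicates make a faulty strip unlikely, and there is no recently treated infection to explain lingering HRP2.

Could something else in the blood produce this reading? Bilirubin and lipids can alter fluorescence or flow, but 5 µl of sample is run with 15 times its volume of buffer, and effects shared by both lines largely cancel in the ratio. They could not plausibly raise it twentyfold above background.

Rheumatoid factor could bridge the two monoclonals, and would do so on both strips. However, the negatives come from the same clinic, so ordinary levels of interference are already reflected in their narrow spread. Reaching 0.80 would take an unusually strong interfering antibody. Thirty negatives cannot exclude that rare case, but nothing here suggests it, and falciparum antigen is a far likelier explanation in a febrile patient. The routine film will supply independent evidence and a parasite density, so no extra interference testing is needed before reporting.

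With valid control lines and passing daily controls, I will report **positive for P. falciparum HRP2, with a test-to-control ratio of 0.80 on both strips against a cutoff of 0.07.**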